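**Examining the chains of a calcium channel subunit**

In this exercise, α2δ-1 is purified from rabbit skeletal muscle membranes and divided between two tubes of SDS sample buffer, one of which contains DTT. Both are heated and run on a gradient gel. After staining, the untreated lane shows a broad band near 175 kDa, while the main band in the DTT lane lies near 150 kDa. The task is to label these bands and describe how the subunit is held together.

Label the 175 kDa band as disulphide-linked α2δ and the 150 kDa band as α2, from which DTT has released δ.

The source of the protein justifies this reading. A similar pattern can mislead when α2δ-1 has been truncated at its C-terminus and secreted from HEK293 cells. That soluble form can run about 20 kDa lower after reduction while remaining mostly one chain, so its reduced main species must be checked for retention of its C-terminus and its mass.

This sample, however, came from muscle membranes. Native, membrane-anchored α2δ-1 is normally cut into α2 and δ during maturation, and the gel agrees with that established structure. The exercise needs no additional blot or mass measurement.

Proceed as usual. Estimate each size against the neighbouring markers and record it as an apparent size, since glycans affect migration. Released δ is expected low on the gel, where it may stain weakly. Describe the subunit as two chains, derived from one precursor and joined by disulphide bonding.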